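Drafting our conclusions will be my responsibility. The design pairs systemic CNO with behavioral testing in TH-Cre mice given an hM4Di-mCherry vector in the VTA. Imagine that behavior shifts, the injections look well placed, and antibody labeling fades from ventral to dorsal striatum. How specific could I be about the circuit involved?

I could say where receptor is detectable. Unfused mCherry can show broader striatal labeling despite a similar-looking midbrain, and inhibiting cell bodies could quiet faint branches too. Before naming a pathway, I'll compare several fusion brains with several unfused controls of comparable serotype, promoter, titer, injection and expression time, processed and imaged alike. If the labeled cell populations differ, I'll first co-express a distinguishable filler with hM4Di. With equivalent populations, agreement between the maps lets me use the fusion's, while any extra mCherry territory goes into my conclusions as potentially affected.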